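Dear colleague,

A small early shoulder on a DNA melting curve tells a genotyper that a sample holds two different alleles. An unnoticed variant beneath one primer can shrink that shoulder until one allele seems absent, probably because its chromosome amplifies less well. What carries over to other work is that a template's representation depends on how it fares against its companions in the tube.

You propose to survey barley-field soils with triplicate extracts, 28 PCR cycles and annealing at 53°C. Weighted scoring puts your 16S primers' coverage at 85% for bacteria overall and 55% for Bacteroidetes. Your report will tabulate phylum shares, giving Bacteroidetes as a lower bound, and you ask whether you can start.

You too will read proportions after a shared amplification, where anything copied better than average gains ground. Your phyla stand in for the alleles, and Bacteroidetes look like the mismatched one. But that allele faces a single, perfectly matched rival. Your Bacteroidetes face thousands, some perhaps worse matched, and may themselves differ from their database relatives. Your lower bound could lie above the truth.

Please amend the plan, because a phylum with poor predicted coverage can actually be overrepresented. The mechanism is uncertain, so measure the direction. On the same extracts, run qPCR with plasmid standards for Bacteroidetes, the dominant groups and total bacteria. Divide each read share by its qPCR share, and take ratios above one as seriously as those below. Also compare your weighted scores with simple mismatch totals, which may anticipate the reads better.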